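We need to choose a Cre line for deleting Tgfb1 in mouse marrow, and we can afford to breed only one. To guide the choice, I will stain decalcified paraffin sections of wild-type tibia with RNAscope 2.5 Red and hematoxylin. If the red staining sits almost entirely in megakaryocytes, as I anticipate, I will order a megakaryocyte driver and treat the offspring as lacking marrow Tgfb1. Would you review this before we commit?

Your choice depends on the other marrow cells being negative, and brightfield cannot establish that. With this stain and tissue, megakaryocytes stand out while signal in their neighbors is present but difficult to see. The red product is fluorescent too, and the same section under a TRITC/Cy3 filter shows signal in most marrow cells. You could spend months breeding mice that retain many Tgfb1-expressing cells.

1. Include matched sections for a negative probe, such as dapB, and a positive-control probe in the staining run.

2. Use a widefield fluorescence microscope. Photograph each field in brightfield to identify cells, then switch to TRITC/Cy3 without moving the stage. This is the step that matters most, and it requires no restaining.

3. Set the exposure to show weak dots in the small cells. Take a second, shorter exposure if the megakaryocytes saturate.

4. Photograph dapB at exactly those settings. Some additional fluorescence could be nonspecific deposit or autofluorescence, so only signal exceeding this control counts as expression. Bone and erythrocytes glow on their own, so be wary of diffuse signal and anything also present in green.

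5. For counts, a sensible first approach is to overlay the pair, draw cell boundaries from brightfield and count fluorescent dots inside them. Set a threshold that, for example, fewer than 1% of dapB cells pass.

6. Describe a cell as not detected only if it is below that threshold and the positive control shows that the RNA is preserved.

7. Tabulate percent positive and signal strength separately for megakaryocytes and the remaining cells. The brightest population need not be the only source.

A megakaryocyte driver suits a question about what megakaryocytes contribute. Since your aim is to remove Tgfb1 across the marrow, hold the order until you have the fluorescence scores, and choose a driver that covers the populations expressing above background.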